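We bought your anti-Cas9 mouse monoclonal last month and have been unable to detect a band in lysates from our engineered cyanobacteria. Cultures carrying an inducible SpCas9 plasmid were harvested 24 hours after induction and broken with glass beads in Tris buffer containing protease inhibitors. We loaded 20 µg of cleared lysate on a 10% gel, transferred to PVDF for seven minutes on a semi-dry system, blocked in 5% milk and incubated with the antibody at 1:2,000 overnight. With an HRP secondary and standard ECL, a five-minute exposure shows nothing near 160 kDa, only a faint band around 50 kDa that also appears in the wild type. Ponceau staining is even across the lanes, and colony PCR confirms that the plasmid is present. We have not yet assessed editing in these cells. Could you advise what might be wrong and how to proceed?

The likeliest causes are poor transfer of the 160 kDa protein and low Cas9 expression. The 50 kDa band is nonspecific, since it also appears in the wild type, and even Ponceau staining does not establish that large proteins transferred.

The most useful next step is a blot with 10 to 50 ng of purified SpCas9, both alone and spiked into wild-type lysate, alongside your samples. Please make these changes:

- Use a 7.5% or gradient gel and wet transfer at 30 V overnight at 4 °C, with 10% methanol and up to 0.05% SDS. Stain the gel afterwards to check for retained protein.
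- Sample uninduced cells and cells at 4, 8 and 24 hours. Load 40 to 50 µg, and try the antibody at 1:500 to 1:1,000 with a high-sensitivity substrate.
- Include cells broken directly in SDS buffer, since insoluble Cas9 is lost when lysates are cleared.

If the control appears but your samples remain blank, sequence the promoter and cas9 from the culture. Cas9 toxicity can select for inactivating mutations that colony PCR misses. Check editing too, as it can occur at levels too low to detect by blotting.

If the purified protein is undetectable, dot it directly onto membrane and test your secondary with another mouse primary. Should only our antibody fail, please send us the lot number and images so we can investigate.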